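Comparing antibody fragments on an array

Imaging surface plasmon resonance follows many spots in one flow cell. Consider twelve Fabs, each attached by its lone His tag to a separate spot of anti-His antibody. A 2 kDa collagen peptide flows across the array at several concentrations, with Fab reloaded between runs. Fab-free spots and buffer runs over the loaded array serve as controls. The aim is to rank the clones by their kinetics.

Binding may itself detach singly tagged Fab, which peptide-free controls cannot reveal. Each departing Fab outweighs about 25 peptides, so slight losses can badly bias global 1:1 fits.

Inspect every spot for downturns or negative tails that grow with concentration, and exclude reference binding. For affected spots, fit association only up to its plateau with R = Req × (1 − exp(−kobs × t)). The slope of kobs versus concentration is ka. Fit dissociation separately with R = A × exp(−kd × t) + offset, permitting a negative offset. Because this remedy is approximate, confirm that the ranking survives changes to the fitting windows.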